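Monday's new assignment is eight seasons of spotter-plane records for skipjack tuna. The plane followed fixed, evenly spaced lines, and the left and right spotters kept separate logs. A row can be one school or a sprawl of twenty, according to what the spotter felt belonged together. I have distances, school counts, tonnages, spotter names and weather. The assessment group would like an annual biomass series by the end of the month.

My first move should be to plot total schools and total tonnes per distance band, then go with a strip transect if both are level.

With separate logs, a sprawl under the plane can easily turn into two rows, whereas one near the horizon stays a single row. That alone would give me fewer, bigger sightings far out. A detection function would compensate for tuna that are already in the logs, and adding patch size wouldn't rescue it. If it wrongly settled on a probability of 0.75, I'd be a third too high.

So I want four panels on equal-width bands: rows, schools per row, summed schools and summed tonnes. I'll draw them overall and season by season, with school-level positions if any exist. The last two panels decide the matter, because splitting and lumping leave them intact. Resampling transects will show whether scatter or a few monster patches could disguise a real fall. If there is one, I'll retreat to a narrower strip or fit detection, preferably school by school with tonnage as a covariate.

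Otherwise I'll set the half-width w within the level stretch and compute D = ΣB/(2wL), from tonnes inside the strip and distance searched. I'll bootstrap transects for limits and see whether shrinking w changes much. Patches overlapping the edge need one rule throughout. Including them whole suits an index but overstates absolute density.

Crews and weather come next. I'll calibrate spotters from their independent tonnages for the same schools and their sighting counts within flights. Tonnes per sighting gets a gamma model, and counts get a Tweedie with log effort and log spotter efficiency offsets, both with log links. I'll screen temperature, wind, haze, swell and cloud by AIC, examine simulated residuals, and handle thin strata with random space-time interactions. Then I'll multiply predictions under common conditions and add them with area weights, keeping the uncertainty from both models.

I have no true abundance to validate against, and level totals can't reveal fish missed equally at all distances. The series goes out as a relative index.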